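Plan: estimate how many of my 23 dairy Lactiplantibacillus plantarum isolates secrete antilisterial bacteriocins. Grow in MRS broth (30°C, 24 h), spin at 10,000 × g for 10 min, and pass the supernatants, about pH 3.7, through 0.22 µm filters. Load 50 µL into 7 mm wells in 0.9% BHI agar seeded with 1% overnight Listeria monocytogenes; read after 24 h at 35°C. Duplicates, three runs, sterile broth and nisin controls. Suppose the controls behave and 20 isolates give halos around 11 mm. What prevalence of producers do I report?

A halo shows that something in the supernatant inhibits Listeria, so the count depends on what else the wells contain. L. plantarum ferments the glucose in MRS to roughly 150 to 200 mM lactic acid, and the medium already contains acetate. At pH 3.7, over half the lactic acid and most of the acetic acid are undissociated, the form that enters cells and acidifies them. Filtration removes neither.

Could the agar neutralize this load? A 50 µL sample delivers roughly 8 to 10 µmol of lactic acid. An 11 mm halo around a 7 mm well is a rim only 2 mm wide, containing roughly 0.2 to 0.3 mL of agar and about 5 µmol of phosphate, plus some buffering from peptides. The acid is therefore sufficient to produce zones of about this size. Similar small halos from nearly all isolates also fit a shared fermentation product. The controls cannot separate these explanations, because sterile MRS lacks the fermentation acid and nisin only shows that the indicator responds.

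No prevalence of bacteriocin producers can be reported from these data. The supportable statement is that 20 of 23 isolates (87%) gave inhibitory unneutralized supernatants, most likely through acid, and the true number of producers is probably much lower. The assay should be repeated with supernatants adjusted to about pH 6.5 and treated with catalase to exclude peroxide, alongside MRS brought to pH 3.7 with lactic acid. Only isolates whose halos survive these treatments and disappear after protease digestion should be counted as producers of bacteriocin-like substances.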